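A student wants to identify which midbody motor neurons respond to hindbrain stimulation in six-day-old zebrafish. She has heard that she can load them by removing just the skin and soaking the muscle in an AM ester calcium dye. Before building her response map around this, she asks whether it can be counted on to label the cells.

**1. Will motor neurons load through this preparation?**

Yes. At this age and position, most nearby ones do, so exposing the nerves only adds difficult surgery.

**2. How complete is the labeling?**

Rhod-2, the substitute used for counting, reaches approximately 85%, and about 5% of dyed cells lack the motor neuron marker. Whether the recording dye matches this remains unknown.

**3. What should she do?**

She should anesthetize, skin both midbody flanks, and apply 50 µg/mL Calcium Green-1 AM for one hour. After washing out dye and anesthetic, she should stimulate and image the paralyzed larva with its muscle intact.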